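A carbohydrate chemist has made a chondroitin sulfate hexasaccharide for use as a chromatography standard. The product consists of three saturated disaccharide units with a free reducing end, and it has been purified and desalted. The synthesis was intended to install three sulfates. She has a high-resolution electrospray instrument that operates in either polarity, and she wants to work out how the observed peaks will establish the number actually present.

Most people would begin with negative electrospray, and here they would be right. That habit is costly for trimmed glycopeptides, where peptide identification favours positive mode and gently sprayed precursors appear to retain enough sulfate for counting. This product has no peptide, so that reason for choosing positive mode is absent.

The calculation follows from how the ions form. Each disaccharide residue contributes 379.1115 Da, the chain ends add one water, and each sulfate adds 79.9568 Da. For three units, M = 1155.3451 + 79.9568s.

The acidic groups readily give up protons. Removing z of them produces a peak at m/z = (M − 1.0073z)/z, with isotopes spaced by about 1/z. Rearranging gives s = [z(m/z + 1.0073) − 1155.3451]/79.9568.

She should spray gently, read z from the isotope spacing, and insert the monoisotopic m/z, first subtracting 21.9819 Da from the neutral mass for each sodium replacing a proton. Different charge states should give the same integer. If lighter forms appear, chromatography and softer source settings will help distinguish incomplete sulfation from loss in the instrument.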